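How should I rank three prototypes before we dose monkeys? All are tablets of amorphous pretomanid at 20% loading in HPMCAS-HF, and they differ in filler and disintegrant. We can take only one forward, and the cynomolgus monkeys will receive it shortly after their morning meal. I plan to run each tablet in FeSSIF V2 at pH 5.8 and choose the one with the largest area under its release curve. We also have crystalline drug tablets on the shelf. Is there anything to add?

Ranking at pH 5.8 is customary, but it samples just one point near the top of the fed monkey's reported intestinal range of pH 5–6. This dispersion sustains supersaturation there, yet at pH 5.0–5.5 it reaches only about crystalline solubility, and drug crystallizes in the undissolved matrix. Your winner could have no advantage over crystals across much of that range.

I would do this instead.

1. Prepare FeSSIF V2 at pH 5.0, 5.5, 5.8 and 6.0. Find the crystalline solubility, Cs, by stirring excess crystals in each medium for 48 hours at 37 °C, ultracentrifuging and assaying the supernatant.
2. Use 30 mg of drug in 150 mL, about twice Cs, so that supersaturation can show. Run paddles at 37 °C and 75 rpm, since 150 rpm can conceal slow release from a gelling tablet.
3. Start with all three prototypes and the crystalline tablets at pH 5.0 and 5.8. This is the comparison that matters most. Divide each dissolved concentration, C, by Cs to get S, and compare release rates and plateaus. A plateau near S = 1 is no better than crystalline solubility.
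4. If only the dispersions drop at pH 5.0, add pH 5.5 and 6.0, and examine the residues by X-ray diffraction or microscopy. If they hold up, test prolonged, gently stirred gastric exposure, as a meal might keep a tablet in the stomach long enough to gel or crystallize.

The screen has not been shown to predict fed exposure, so use it to shortlist and let dosing decide. With food, expect this kind of dispersion to give roughly 30% less exposure and a much later peak, with wide variation among animals. Take forward the prototype with the best rate and plateau across the range, and dose it fed and fasted beside a matched crystalline tablet, including blood samples between 8 and 24 hours.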